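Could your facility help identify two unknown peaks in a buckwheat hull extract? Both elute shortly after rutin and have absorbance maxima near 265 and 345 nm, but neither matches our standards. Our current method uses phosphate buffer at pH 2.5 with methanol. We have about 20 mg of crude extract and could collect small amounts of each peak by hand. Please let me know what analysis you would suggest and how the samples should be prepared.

I would suggest LC with diode array detection and high-resolution MS/MS, for which your crude extract is ample. The spectra and retention suggest kaempferol glycosides, such as the rutinoside and glucoside. Vitexin and isovitexin are also worth checking if they were not among your standards, as both are common in hulls, although they absorb nearer 270 and 335 nm.

1. Replace the phosphate, which contaminates the MS source, with 0.1% formic acid. Keep your column and methanol program, and locate both peaks again by their spectra.
2. Send 1 to 2 mg of dry extract in an amber vial. Alternatively, dissolve it at 1 mg/mL in 50% methanol, centrifuge and send 200 µL cold. Freeze the remainder dry.
3. Include an extraction blank, your rutin standard, the method and a chromatogram with both peaks marked.

Running both ion modes should give molecular formulas and likely aglycones, and distinguish O-glycosides from C-glycosides. It rarely settles sugar identity or position, so confirm the best candidates by co-injection with purchased standards.

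Collect fractions only if the peaks cannot be tracked in formic acid. In that case, dilute them below 10% methanol, load onto conditioned C18 cartridges, wash out the phosphate with water and elute with methanol. If no standard matches, NMR needs roughly 1 mg of each compound, which probably means extracting more hulls.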